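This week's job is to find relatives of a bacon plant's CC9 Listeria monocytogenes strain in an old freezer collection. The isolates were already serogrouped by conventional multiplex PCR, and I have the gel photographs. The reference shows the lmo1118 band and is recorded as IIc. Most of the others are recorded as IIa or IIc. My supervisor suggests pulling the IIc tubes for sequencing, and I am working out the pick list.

Pulling only IIc could lose matches. Members of the same clone can lack lmo1118 and then read as IIa, even though my reference has the band. I will keep the IIc candidates and test the others by qPCR for the plant's other clonal complexes, commonest first. Using known positives and negatives at similar DNA concentrations, I will put each Ct cutoff just above the early true positives. Only a clear assignment elsewhere removes a tube. Whatever stays unassigned gets species confirmation and sequencing alongside the IIc candidates, and genome distance decides.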